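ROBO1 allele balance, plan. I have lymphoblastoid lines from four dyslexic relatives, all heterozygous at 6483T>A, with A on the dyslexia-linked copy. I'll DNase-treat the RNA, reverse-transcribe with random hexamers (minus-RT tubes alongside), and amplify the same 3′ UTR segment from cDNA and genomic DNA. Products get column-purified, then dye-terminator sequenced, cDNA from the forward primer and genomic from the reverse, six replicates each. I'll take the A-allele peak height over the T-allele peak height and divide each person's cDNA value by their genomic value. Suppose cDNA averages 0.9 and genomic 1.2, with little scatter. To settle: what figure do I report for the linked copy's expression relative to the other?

The intended calculation is 0.9/1.2 = 0.75. It relies on genomic DNA, with one copy of each allele, having the same measurement bias as cDNA.

The marker could distort either amplification or sequencing. A single A/T difference inside a shared amplicon should barely affect PCR, and any such bias would largely cancel. Sequencing bias is larger because terminator incorporation depends on the base and its preceding sequence, often shifting heterozygous peak ratios by tens of percent. It cancels only when both templates are read in the same direction. Here, the reverse read shows the A allele as T and the T allele as A, in a different sequence context. Even with the alleles correctly assigned, the genomic 1.2 does not measure the forward bias.

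That uncertainty is as large as the apparent effect. A forward genomic ratio of 0.9 would mean equal expression, while 0.75 would mean the linked copy is expressed 20% more. Tight replicates cannot distinguish these cases because the bias is reproducible.

No relative expression figure should be reported yet, including 0.75. Sequence the existing genomic products with the forward primer and divide each person's cDNA ratio by that value. Reverse sequencing of the cDNA would provide a second matched estimate.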